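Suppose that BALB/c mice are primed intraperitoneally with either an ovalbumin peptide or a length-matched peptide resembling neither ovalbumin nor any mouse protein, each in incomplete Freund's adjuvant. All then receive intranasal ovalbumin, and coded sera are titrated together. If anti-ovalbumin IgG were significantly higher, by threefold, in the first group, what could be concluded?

Reader bias is an obvious concern, but the sera are coded.

The difficulty is that both arms receive something potentially active. The distance between two treatments cannot reveal which one departed from baseline.

Here the supposed baseline is the length-matched peptide. An unrelated peptide can itself depress later antibody titers about threefold, despite having no homology and no detectable immunogenicity after priming. The evidence is narrow and the mechanism unsettled, but an ovalbumin peptide that did nothing could yield exactly this result and be credited with enhancement.

One may therefore report only that the groups differ. To learn which moved, repeat with a concurrent adjuvant-only group and identical protein immunizations. Writing the mean log10 titers for test, control and adjuvant as T, C and A gives T − C = (T − A) + (A − C). Estimate each contrast with Tukey intervals. If T is near A and C is lower, report suppression by the control. Claim enhancement only if T exceeds both.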